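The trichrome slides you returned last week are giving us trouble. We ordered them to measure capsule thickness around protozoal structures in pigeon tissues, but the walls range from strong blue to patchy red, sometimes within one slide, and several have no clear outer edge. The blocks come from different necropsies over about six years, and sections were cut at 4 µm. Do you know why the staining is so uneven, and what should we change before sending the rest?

The likeliest cause of the uneven colour is variable fixation across six years of necropsies, but the walls themselves may also differ. Trichrome stains collagen blue, whereas parasite cyst walls, host cytoplasm and fibrin often stain red. Some of these structures may therefore have no collagen capsule to measure, especially if they are a mixture of Haemoproteus megalomeronts and Sarcocystis cysts.

The quickest check is the collagen around arteries near each structure. If that is also patchy or red, the problem is technical. Differences between blocks point to fixation or autolysis, while gradients across a slide suggest incomplete fixation, dewaxing or differentiation. If vessel collagen is evenly blue and neighbouring walls still differ, the variation is probably real, reflecting parasite type, maturity or host reaction. Indistinct outer edges usually mean an oblique cut or a capsule blending into surrounding tissue, which restaining will not cure.

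Please hold the rest and send four to six blocks covering good and bad results, with their H&Es, slide numbers and any fixation records. We should check our run controls, then stain fresh sections in one batch, with Bouin's pretreatment for an hour at 56 to 60 °C and fixed timings. If collagen stays red, the next adjustment is longer phosphomolybdic/phosphotungstic acid differentiation, around 15 minutes. Your 4 µm thickness is fine.

I would add picrosirius red and PAS on adjacent sections. Picrosirius red, stained for an hour and viewed in brightfield and polarised light, is usually more consistent for collagen and is the best fallback for measurement. PAS can help outline noncollagenous walls. Have a pathologist identify the structures on H&E, with in situ hybridization or PCR if needed, so that different organisms are not pooled.

When measuring, record the inner wall and outer fibrous layer separately, using four to eight perpendicular readings on near-central profiles. Mark unclear edges as unmeasurable and report how many there were.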